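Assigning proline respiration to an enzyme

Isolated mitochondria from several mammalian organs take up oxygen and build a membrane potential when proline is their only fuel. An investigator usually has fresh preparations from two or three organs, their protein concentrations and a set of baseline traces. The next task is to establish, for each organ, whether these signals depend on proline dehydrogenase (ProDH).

Most people would first add the newer inhibitor, S-5-oxo, and take an unchanged trace to mean that ProDH is uninvolved. That inference fails because the compound's effect differs between tissues. At 10 mM it inhibits proline respiration in mouse liver mitochondria but essentially spares kidney. The older tetrahydro-2-furoic acid (THFA) inhibits both, so begin with THFA and validate it organ by organ.

**Respiration.** Supply 5 mM proline and 2 mM ADP. Glutamate and malate obscure the proline signal, and succinate acts synergistically with proline, so exclude all three. Apply 2, 5 and 10 mM THFA at constant proline, because substrate and inhibitor compete. Any test of S-5-oxo needs liver as a positive control.

**Enzyme activity.** Compare inhibitors at the same concentrations. Hold 0.25 mg mitochondria at 25 °C for 30 minutes in 50 mM phosphate, pH 7.4, containing 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline. Add 0.5 volume of 10% trichloroacetic acid and 0.1 volume of fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol. Read 30 minutes later against a proline-free blank. Product in mM equals A440/(2.58 × path length in cm).

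**Membrane potential.** Polarization that resists rotenone and atpenin A5, vanishes with myxothiazol and responds to THFA belongs to ProDH, even where S-5-oxo has no effect.

**ATP synthesis.** Where this matters, add oligomycin after ADP, rotenone and proline. Hyperpolarization means that ATP synthase was running forward, and depolarization means that it was reversed. THFA should remove proline's benefit, and extra glutamate should not reproduce it.

The tissue difference is unexplained and rests on limited evidence. Lower proline or longer exposure might uncover an S-5-oxo effect in kidney, which is easy to check. Expect small signals from brain and heart, and validate other species and intact cells separately.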